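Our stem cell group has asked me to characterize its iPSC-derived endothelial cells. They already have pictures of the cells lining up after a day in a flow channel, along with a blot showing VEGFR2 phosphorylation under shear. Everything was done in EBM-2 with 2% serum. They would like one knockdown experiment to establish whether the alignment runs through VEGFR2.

What would I conclude if the knockdown did nothing? Very little, given how umbilical vein cells (HUVECs) behave. They also phosphorylate VEGFR2 in this medium, yet depleting it costs them neither alignment nor elongation. Put them in M199, supplemented or not, and the same depletion hurts both. So the blot shows activation, while necessity may hinge on the base I pump through.

That knowledge has little replication behind it and may not extend to iPSC derivatives. I'll find out by crossing control, VEGFR2 and Tie-2 siRNAs with M199 and EBM-2 within each differentiation batch. All channels get 2% serum, four hours to adjust, and 24 hours at 15 dyn/cm². HUVECs will run alongside as a reference, since their need for Tie-2 holds in both media.

From VE-cadherin outlines, I'll obtain each channel's length-to-width ratio and its shares of parallel and perpendicular cells, then test for an interaction between siRNA and medium. Simply spiking VEGF into EBM-2 is tempting, but I can't assume it would bring the dependence back.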